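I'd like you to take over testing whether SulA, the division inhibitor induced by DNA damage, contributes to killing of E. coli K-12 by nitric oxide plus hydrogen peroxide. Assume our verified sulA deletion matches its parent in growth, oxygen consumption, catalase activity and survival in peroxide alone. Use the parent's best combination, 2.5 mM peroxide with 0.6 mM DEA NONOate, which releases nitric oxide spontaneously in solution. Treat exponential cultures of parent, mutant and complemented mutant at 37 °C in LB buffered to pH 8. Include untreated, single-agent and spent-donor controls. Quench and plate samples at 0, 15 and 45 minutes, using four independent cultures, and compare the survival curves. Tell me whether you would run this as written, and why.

The comparison works if losing SulA is the only thing that can separate the curves, so let's see what else might. My first thought is unequal exposure. Nitric oxide inhibits catalase and respiration, and strains that cleared peroxide or used oxygen differently would experience different chemistry. But they match in both respects, and in growth, and I know of no role for SulA in consuming nitric oxide.

What about the donor? I know DEA NONOate decomposes more slowly at pH 8, but at 37 °C its half-life is still a matter of minutes, which suits the sampling times. All strains share the buffer, and spent donor covers the diethylamine and nitrite left behind.

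The more interesting possibility comes from what the deletion itself does. Damaged mutant cells can keep dividing while parental cells filament, and a filament gives only one colony. Could extra divisions pass for better survival? That would need appreciable growth during treatment, and millimolar peroxide with respiration inhibited should largely stop it. Finishing divisions already under way could contribute about twofold at most, which is little against substantial killing. Also, peroxide alone damages DNA and should invite the same artifact, yet the strains survive it equally. The nitric oxide control would expose a division difference caused by that agent, so I see no reason to add anything.

Then there is the plate. SulA might act mainly after quenching, when cells resume protein synthesis and mount their damage response. But if it keeps those cells from ever forming colonies, or saves them by allowing time for repair, that belongs to the contribution we want to measure. Finally, an unrelated mutation could alter sensitivity specifically to the combination, and the complemented strain tests that.

I'm fairly confident none of these undermines the experiment. Better mutant survival, reversed by complementation, would mean SulA contributes to killing, worse survival would mean it protects, and overlapping curves would argue against a sizeable net role at this dose. I would run it as written.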